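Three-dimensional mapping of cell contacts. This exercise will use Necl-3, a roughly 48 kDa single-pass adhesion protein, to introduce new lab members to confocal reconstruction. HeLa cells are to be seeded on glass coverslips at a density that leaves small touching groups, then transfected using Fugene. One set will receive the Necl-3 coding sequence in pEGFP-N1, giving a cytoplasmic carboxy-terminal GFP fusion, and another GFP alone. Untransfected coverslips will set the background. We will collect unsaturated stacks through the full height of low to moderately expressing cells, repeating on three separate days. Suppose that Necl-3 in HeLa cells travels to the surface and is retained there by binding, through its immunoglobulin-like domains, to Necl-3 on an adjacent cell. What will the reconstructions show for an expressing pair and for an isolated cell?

Under your assumption, Necl-3 reaching the surface will diffuse until it meets a partner on the neighbouring cell, then accumulate at that contact. The GFP sits on the cytoplasmic side, away from the binding domains. It could mask the carboxy-terminal PDZ-binding motif, but that would only change the outcome if retention depended on cytoplasmic scaffolds, whereas you have specified extracellular binding.

The main imaging concern is that two apposed membranes can look roughly twice as bright as one without any recruitment, and axial blur favours membranes standing vertically. Trapping by adhesion should be distinguishable because it can exceed that doubling and deplete the free surface. Compare the interface with the summed signals from similarly oriented free edges of the two cells, and with contacts against untransfected neighbours.

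For an expressing pair, expect a bright patch or sheet over the shared interface, appearing as a line in individual sections and extending through the height of the contact in side views. The remaining surface should be dimmer. An isolated cell has no partner to retain the protein, so it should show weaker, dispersed surface fluorescence with no contact plaque, probably with some perinuclear and vesicular signal from protein in transit. An expressing cell touching an untransfected one should look much the same, provided endogenous binding partners are scarce. GFP alone should fill the cytoplasm and nucleus without concentrating at contacts.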